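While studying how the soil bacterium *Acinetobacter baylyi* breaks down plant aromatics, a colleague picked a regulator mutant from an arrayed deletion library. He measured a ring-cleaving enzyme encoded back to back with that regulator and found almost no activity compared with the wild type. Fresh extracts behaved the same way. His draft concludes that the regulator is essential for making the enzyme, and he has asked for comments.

This conclusion needs a map of the deletion. With genes so close, the library construction may have taken part of the enzyme gene too, and fresh extracts would simply reproduce that defect.

Search the wild-type genome for the homology arms of the primers used to make the mutant. Check whether the stretch they enclose includes the enzyme's coding sequence or expression signals. If so, describe the phenotype as a disruption of both genes. Then remove a smaller segment inside the regulator, keeping the shared upstream DNA, and sequence and assay that strain.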